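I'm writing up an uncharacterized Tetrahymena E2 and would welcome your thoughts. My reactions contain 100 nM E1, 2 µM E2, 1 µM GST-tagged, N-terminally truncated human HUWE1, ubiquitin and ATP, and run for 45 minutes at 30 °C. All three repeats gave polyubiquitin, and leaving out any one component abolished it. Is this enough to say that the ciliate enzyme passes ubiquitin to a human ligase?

So far, you can say only that conjugation requires your E2 preparation. This kind of HUWE1 construct can make polyubiquitin with an E2 variant that cannot be charged, yet make none without it. The evidence is slim and the cause unknown, but repeats cannot exclude it. I would proceed as follows.

1. Mutate the catalytic cysteine to alanine, because serine can still accept ubiquitin. Purify the mutant identically and confirm that it is folded.
2. Incubate each form at 2.5 µM with 300 nM E1, 20 µM ubiquitin and 5 mM ATP in magnesium buffer for up to ten minutes at room temperature. Only wild type should gain about 8.5 kDa on a nonreducing gel, and reduction should reverse this.
3. Compare both forms at equal concentrations with HUWE1, beside your dropouts, and blot reduced samples.

Charging plus a cysteine-dependent smear supports transfer. If both forms give smears, wild type may still be active, so try shorter incubations, less enzyme or full-length ligase.

Should yours resemble Ubc13, charge it without its variant partner, run ligase reactions with and without that partner, and count monoubiquitination and free chains as possible products.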